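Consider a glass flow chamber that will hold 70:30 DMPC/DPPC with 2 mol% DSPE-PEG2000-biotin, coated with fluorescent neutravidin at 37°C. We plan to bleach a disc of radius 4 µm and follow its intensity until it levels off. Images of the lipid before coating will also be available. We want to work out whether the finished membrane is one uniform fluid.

Begin with what produces the signal. Bleached protein leaves the disc and fluorescent protein enters. After correction for background and fading, the fraction able to exchange is

M = (F_final − F_post)/(F_pre − F_post).

For a brief, uniform circular bleach of radius w, the half-time of recovery gives

D ≈ 0.22 w²/t_half.

M contains no information about speed. A protein that detours around small obstacles still arrives, as does one crossing a more viscous fluid. Thus M = 1 cannot prove a single phase. On this mixture, neutravidin recovers fully with a D about 15% below that on fully fluid bilayers.

A gap that small needs a matched reference. Prepare DMPC and neighbouring blends with the same glass and anchor fraction, and confirm similar loading by fluorescence. Bleach each in replicate at 37°C. With w fixed,

D_mixture/D_reference = t_half,reference/t_half,mixture.

Plot D and M against composition. Expect both to level off at the reference values across 80–100% DMPC, and both to be clearly reduced at 50%.

Next, D averages over micrometres, so it cannot say what causes slowing. Obstructing gel domains are one possibility, and the extra DPPC alone is another. Images taken before coating cannot settle the structure either. This mixture looks uniform bare but shows features below 300 nm once neutravidin binds. That rests on limited imaging on a wafer, so glass needs its own check.

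We must therefore image the coated surface. Scan 3 µm × 3 µm fields by atomic force microscopy at 37°C, incubate 1 µg neutravidin in 300 µL PBS in the fluid cell for 1 hour, and rescan. If features appear, try warming and scan coated DMPC. Reversible loss points towards gel, whereas similar features on DMPC point towards protein clusters.

If D or M is low beyond replicate scatter, report it or move well inside the plateau. Call the membrane uniform only if the coated scans support that.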